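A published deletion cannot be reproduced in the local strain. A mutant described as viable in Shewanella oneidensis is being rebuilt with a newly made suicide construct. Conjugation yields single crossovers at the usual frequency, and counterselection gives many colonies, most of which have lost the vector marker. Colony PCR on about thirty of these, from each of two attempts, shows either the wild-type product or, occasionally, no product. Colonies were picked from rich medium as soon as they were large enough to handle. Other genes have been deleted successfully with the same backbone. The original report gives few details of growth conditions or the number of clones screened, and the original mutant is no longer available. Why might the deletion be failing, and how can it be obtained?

The mutant probably grows slowly, so picking the earliest colonies selects wild-type revertants.

1. Incubate counterselection plates several days longer, including a set at room temperature, and screen about 100 colonies, favouring small, late ones.
2. Retest the blanks, which could be mutants. Use purified DNA, primers outside both arms and a separate internal pair.
3. Sequence the construct and local locus, checking for damage to neighbouring genes. Resolve integrants from each arm to offset recombination bias.
4. Vary the conditions according to gene function, for example using defined lactate medium or anaerobic growth with fumarate.

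Failing that, force the replacement with a resistance cassette, or delete with a complementing plasmid present. If that plasmid cannot then be lost, the gene is probably essential here, and the published strain may have differed or carried a suppressor.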